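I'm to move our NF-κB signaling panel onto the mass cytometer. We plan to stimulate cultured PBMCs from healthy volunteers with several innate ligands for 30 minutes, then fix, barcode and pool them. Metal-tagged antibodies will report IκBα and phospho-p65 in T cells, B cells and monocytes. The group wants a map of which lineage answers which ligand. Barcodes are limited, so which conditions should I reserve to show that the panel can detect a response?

The habitual choice is one PMA/ionomycin barcode for everything, but that relies on a lymphocyte stimulus to vouch for monocytes. In fluorescence phospho-flow of cultured healthy PBMCs, PMA gives no robust monocyte NF-κB response at 50 nM for 30 minutes. A flat monocyte cluster could have me rejecting good conjugates.

That same treatment lowers IκBα and raises phospho-p65 in essentially every T and B cell, with no ionomycin present. LPS does the complementary job, activating monocytes strongly while leaving lymphocytes at baseline at that time.

So each donor needs three control tubes, held at 37°C for 30 minutes and fixed before pooling: vehicle, 50 nM PMA, and 100 ng/mL ultrapure LPS. I'll read each lineage against itself in the vehicle barcode.

Since the antibodies and processing are changing, I'll pilot one donor with an extra PMA/ionomycin tube, confirm that PMA moves the whole of both lymphocyte populations, and count monocytes to catch losses. I'm reserving three barcodes per donor, with PMA validating T and B cells and LPS validating monocytes.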